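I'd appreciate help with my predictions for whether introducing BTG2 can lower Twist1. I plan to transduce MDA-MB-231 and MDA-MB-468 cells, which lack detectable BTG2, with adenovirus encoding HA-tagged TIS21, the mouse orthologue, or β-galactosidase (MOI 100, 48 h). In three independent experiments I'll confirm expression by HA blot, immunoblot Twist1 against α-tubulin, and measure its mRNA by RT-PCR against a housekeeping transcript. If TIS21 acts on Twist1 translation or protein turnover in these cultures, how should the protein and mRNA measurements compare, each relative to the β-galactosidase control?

Both arms receive the same viral dose, so infection effects should largely cancel. What remains unmatched is the transgene's activity, including any effect on the reference measurements. BTG2 recruits the CCR4–NOT deadenylase and could lower both Twist1 and housekeeping transcripts, concealing mRNA loss. Concealment would require similar proportional falls, however, and would appear as later housekeeping amplification from equal total RNA. Random priming avoids bias from shortened poly(A) tails. Abundant, long-lived α-tubulin is unlikely to shift enough to mimic a substantial Twist1 decrease.

TIS21 will probably also exceed physiological BTG2 levels, which β-galactosidase cannot control for. That limits claims about endogenous BTG2, but the question is whether introducing it can lower Twist1 in these cultures, so the prediction is unaffected.

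If TIS21 suppresses translation or accelerates degradation, Twist1 protein relative to α-tubulin should fall below the β-galactosidase control, while normalised Twist1 mRNA stays near the control value, in each line with measurable baseline Twist1. Forty-eight hours should be ample for this short-lived protein to respond. A comparable fall in mRNA would instead suggest reduced transcription or transcript stability. Lower protein with unchanged mRNA does not separate translation from turnover, which requires a cycloheximide chase or measurement of new synthesis.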